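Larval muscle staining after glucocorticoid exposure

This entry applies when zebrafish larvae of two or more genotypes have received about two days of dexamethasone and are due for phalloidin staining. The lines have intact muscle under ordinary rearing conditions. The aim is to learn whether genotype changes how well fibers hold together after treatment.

1. Finish treatment with 1 hour at 39 °C to provoke swimming. Directly fixed larvae can look normal, probably because resting barely strains weakened fibers.
2. Anesthetize only afterward, because tricaine stops swimming, and fix promptly.
3. Include vehicle and unheated controls for every genotype to separate drug and heat effects.
4. Pilot these provisional settings, seeking mild damage in treated wild types and nearly intact vehicle controls.
5. Check that genotypes swim similarly, since inactivity can mimic protection.
6. Count detachments blind, and report susceptibility under heat challenge, because heat also stresses proteins.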